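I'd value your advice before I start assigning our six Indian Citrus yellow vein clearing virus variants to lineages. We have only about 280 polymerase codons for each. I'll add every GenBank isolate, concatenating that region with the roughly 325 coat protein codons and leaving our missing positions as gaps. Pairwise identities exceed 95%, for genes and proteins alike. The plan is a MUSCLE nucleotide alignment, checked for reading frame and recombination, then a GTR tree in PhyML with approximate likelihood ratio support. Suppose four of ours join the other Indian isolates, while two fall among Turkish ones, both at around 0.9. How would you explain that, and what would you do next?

If these assignments later proved wrong, where would I look? I would start with the gaps. PhyML treats them as missing data, so they do not themselves attract sequences together. Coat-protein-only entries share no sites with our variants and could wander, but references covering both regions should anchor the tree. Removing the nonoverlapping entries would check that.

Could there be too little signal? Roughly 840 nucleotides at 1–4% divergence give about 8–34 differences, and a nucleotide analysis retains the synonymous ones. That can reasonably separate lineages, although support of 0.9 is not a 90% probability of being right. Recombination outside our fragment would escape the screen, but would limit the assignment to this region without invalidating it.

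I would therefore read the result as two polymerase lineages among our variants, four with the known Indian isolates and two related to Turkish ones. Movement of infected planting material or an undersampled, widespread lineage could explain this, and the tree cannot establish the direction of spread. Next I would confirm the grouping using only the shared polymerase region with bootstrapping, sequence the coat protein genes or whole genomes of the two variants, and trace their budwood sources.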